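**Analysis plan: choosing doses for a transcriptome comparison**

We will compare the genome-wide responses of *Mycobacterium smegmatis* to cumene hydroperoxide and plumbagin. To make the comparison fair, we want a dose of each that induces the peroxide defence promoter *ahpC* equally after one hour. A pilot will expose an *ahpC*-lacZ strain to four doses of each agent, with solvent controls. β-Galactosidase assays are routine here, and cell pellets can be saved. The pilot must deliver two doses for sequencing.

**1. Match the doses on mRNA.** In this bacterium, *ahpC*-lacZ activity understates the mRNA response to cumene hydroperoxide. An hour with plumbagin also lowers β-galactosidase activity in its extracts, although a shortfall with plumbagin in living cells remains to be shown. Equal enzyme ratios could therefore conceal unequal induction, and we would mistake a difference in dose for a difference between agents. Solvent controls would not expose this.

**2. Collect paired samples.** We will split at least three independent cultures across all doses and controls. At one hour, each flask will supply cells for RNA and cells for enzyme.

**3. Measure the transcript.** Quantitative RT-PCR will target lacZ and a reference transcript confirmed to stay steady under both agents. Reactions without reverse transcriptase will detect contaminating DNA.

**4. Calculate induction.** With Ct denoting threshold cycle, ΔCt = Ct(lacZ) − Ct(reference). Once amplification efficiency is confirmed to be near perfect, fold change is 2^(ΔCt control − ΔCt treated), calculated within each culture.

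**5. Test the enzyme before any later use.** If we want the cheaper assay for monitoring sequencing batches, it must pass two checks. First, extract from untreated reporter cells will be incubated for an hour with each candidate dose or its solvent, and assayed alongside agent-only blanks. Any loss of activity excludes that condition. Second, because extracts cannot show problems with enzyme synthesis, the remaining conditions will be tested on the paired samples. The fold change in background-subtracted activity per milligram of protein must agree with the mRNA fold change, with scatter small enough to reveal a difference that would alter our choice of dose. A pass applies only to that agent, dose and time.

**6. Select the pair.** We will plot mRNA induction against dose for each agent and choose a level that both reach on the rising part of their curves. The two doses giving that level will go forward to sequencing.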